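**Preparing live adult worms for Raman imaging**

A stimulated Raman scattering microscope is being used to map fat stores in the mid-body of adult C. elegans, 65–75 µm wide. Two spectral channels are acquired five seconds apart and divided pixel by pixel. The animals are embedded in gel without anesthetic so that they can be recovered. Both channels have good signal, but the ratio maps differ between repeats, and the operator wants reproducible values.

**Likely cause:** The worm moves between channels. Set gel looks solid, but uncompressed adults travel some 120 µm in that interval in 30% Pluronic F127. Spacers of 40 µm provide too little friction against the glass and leave some 24 µm.

**Remedy:** Remount at half the body diameter or a little below, which should leave 1–2 µm.

1. Suspend uniform 30 µm polystyrene beads in 30% w/v F127 at 4°C.
2. Apply this to a coverslip and around worms in 10 µL of buffer.
3. Within two minutes, press out the buffer until one bead layer supports the glass.
4. Let the gel set near 25°C.
5. Limit the session to ten minutes, which adults tolerate well, then recover them in buffer.

**Verification:** Outcomes are inconsistent across labs. Image one channel repeatedly, five seconds apart, in several animals. If the mid-body shifts tens of microns, suspect an oversized gap. Register any small internal shifts before dividing the channels.

**Limits:** The head tip remains mobile. The gel and beads have their own Raman signals, so also record a worm-free area.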